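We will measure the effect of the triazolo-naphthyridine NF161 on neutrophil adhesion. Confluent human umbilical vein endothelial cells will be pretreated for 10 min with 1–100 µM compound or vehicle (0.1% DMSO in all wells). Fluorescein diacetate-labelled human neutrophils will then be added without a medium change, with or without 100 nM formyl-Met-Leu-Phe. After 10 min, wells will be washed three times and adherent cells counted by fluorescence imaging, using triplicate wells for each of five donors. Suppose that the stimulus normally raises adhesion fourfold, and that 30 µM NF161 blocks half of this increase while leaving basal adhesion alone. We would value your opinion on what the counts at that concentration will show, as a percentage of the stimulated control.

The counts at 30 µM should be about 62.5% of the stimulated vehicle control.

If basal adhesion is 1 unit, the stimulus raises it to 4, an increase of 3. Blocking half of that increase leaves 2.5 units, and 2.5 divided by 4 is 62.5%. For example, fields with 100 adherent cells at baseline and 400 after stimulation would contain about 250 with NF161. Unstimulated wells should sit at about 25% of the stimulated control, with or without compound.

DMSO can affect neutrophil function, so it is reasonable to ask whether it shifts these reference values. To distort the comparison, it would need to differ between groups or be concentrated enough to blunt the response appreciably. Here it is only 0.1%, exposure lasts 10 to 20 min, and every well receives the same amount. Any slight solvent effect is already included in the controls, so the prediction stands.

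Average the triplicates and normalise within each donor, since absolute adhesion will vary between people, then summarise the five donor values. State clearly which scale you use, because the same result is a 37.5% reduction in total adherent cells and a 50% inhibition of stimulus-induced adhesion. For the concentration-response curve, subtract basal adhesion from both the treated and stimulated control counts before dividing, which will place 30 µM at the half-inhibition point.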